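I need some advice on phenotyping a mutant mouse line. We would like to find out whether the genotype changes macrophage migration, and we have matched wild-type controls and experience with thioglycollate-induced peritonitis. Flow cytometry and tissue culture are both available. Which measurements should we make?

The usual first move is to tally macrophages after three or four days. Yet a real defect can leave that tally unchanged, perhaps because cells that enter slowly also linger.

Instead, split each genotype on day 4 between intraperitoneal lipopolysaccharide (LPS, 1.25 µg) and PBS, and lavage after four hours. Compare the LPS/PBS count ratios directly between genotypes. Wild-type numbers must clearly fall, and a higher mutant ratio points to impaired exit. Always test unchallenged cells in transwells too, even when every count matches. Conclude normal migration only when both assays demonstrate equivalence.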